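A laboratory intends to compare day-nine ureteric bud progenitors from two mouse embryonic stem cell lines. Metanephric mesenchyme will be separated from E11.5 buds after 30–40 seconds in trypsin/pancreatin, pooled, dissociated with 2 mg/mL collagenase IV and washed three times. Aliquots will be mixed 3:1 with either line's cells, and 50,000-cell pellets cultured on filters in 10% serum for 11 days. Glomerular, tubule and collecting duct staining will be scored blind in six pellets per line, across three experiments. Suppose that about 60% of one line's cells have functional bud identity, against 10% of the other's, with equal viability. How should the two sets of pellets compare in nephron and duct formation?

I'll begin with what each pellet contains. At 3:1, there are 37,500 mesenchymal cells and 12,500 stem-cell-derived cells. One line therefore supplies about 7,500 functional bud cells, or 15% of the pellet, and the other about 1,250, or 2.5%. Mesenchyme needs bud signals to survive and form nephrons, while bud cells need to gather into epithelial structures that the mesenchyme can support. The better line should establish more of these inducing centres, and do so before uninduced mesenchyme starts dying.

My main concern is native bud carried over from dissection, since it could both induce nephrons and grow into ducts. At E11.5, though, the bud is a simple, coherent T shape that separates well after brief enzyme treatment. Pooling and dissociation should also spread any remnants across both groups. To rival even the weaker line, contamination would need to reach roughly 3% of the mesenchymal preparation, and erasing the difference would take considerably more. I would expect less from a competent dissection. Mesenchyme-only pellets would reveal that background, and a lineage marker would establish the origin of any particular duct.

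I also wonder whether eleven days lets the weaker line catch up, since bud cells proliferate and nephron formation is limited by the available mesenchyme. That could narrow the gap. However, mesenchyme left uninduced during the first couple of days is largely lost, so later duct growth is unlikely to recover the missed nephrons.

I expect the 60% line to give clearly more collecting duct structures, with more nephron tubules and glomeruli around them. The 10% line should give sparse ducts and patchy nephrogenesis, with some pellets perhaps forming almost none. The difference need not be sixfold, because induction has thresholds and saturates, but the ranking should reflect the lines' functional bud content.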